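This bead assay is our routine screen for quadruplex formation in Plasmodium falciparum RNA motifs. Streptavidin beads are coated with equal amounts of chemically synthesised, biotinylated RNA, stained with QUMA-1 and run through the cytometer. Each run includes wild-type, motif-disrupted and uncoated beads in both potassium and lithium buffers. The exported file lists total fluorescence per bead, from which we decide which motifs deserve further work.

1. Use whole-bead intensity directly. Fixed parasites need nuclease controls because their nuclear DNA appears to supply much of the QUMA-1 signal. These beads carry synthetic RNA and no DNA, so that concern does not apply.
2. Gate on single beads, because clumps inflate brightness.
3. Subtract the median of stained, uncoated beads in the same buffer, to remove background from the support.
4. Shortlist motifs whose potassium-dependent signal falls upon disruption, because that pattern supports a capacity to form quadruplexes. It does not establish folding in cells.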